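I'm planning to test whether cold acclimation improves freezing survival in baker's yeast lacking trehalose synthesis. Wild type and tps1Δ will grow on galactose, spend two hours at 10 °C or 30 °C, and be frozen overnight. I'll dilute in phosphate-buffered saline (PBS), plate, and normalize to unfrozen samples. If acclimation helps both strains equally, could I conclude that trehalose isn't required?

Best answer: Not yet. Your cells have to survive a change of liquid as well as the challenge you care about. Routine transfers can harm cells, especially altered ones, and the harm gets credited to the experiment. An engineered human line used for sodium channel recording blebs when simply resuspended in fresh medium, probably because of an off-target mutation.

Your measured survival is true survival multiplied by the fraction of frozen cells that withstand dilution, divided by that fraction for unfrozen cells. If acclimation changes this ratio, the mutant could appear protected when it isn't, or the reverse, with excellent agreement between replicates.

There is a specific reason to suspect this. *Candida albicans* tps1Δ grown on lactate loses viability within 20 minutes in PBS, apparently through hypoosmotic shock. Your species needs its own check. Dilute both strains, acclimated or not and frozen or not, into PBS, growth medium and 1 M sorbitol. Hold for 20 minutes or your longest bench time, then plate. If PBS matches medium everywhere, keep it. If it doesn't, run the experiment in sorbitol, provided that recovers well, before calling trehalose dispensable.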